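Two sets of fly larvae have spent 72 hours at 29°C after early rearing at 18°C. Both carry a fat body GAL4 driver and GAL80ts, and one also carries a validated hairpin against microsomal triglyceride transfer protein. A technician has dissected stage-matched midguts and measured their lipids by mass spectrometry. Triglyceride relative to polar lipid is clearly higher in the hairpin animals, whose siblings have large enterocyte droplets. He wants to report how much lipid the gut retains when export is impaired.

Question 1. Under what circumstances would a harvest this late be misleading?

Answer. It would mislead if export had been stopped with dominant-negative dynamin in enterocytes. Qualitative imaging indicates that those cells are heavily loaded at about 6 hours and have far fewer droplets after a day. A later failure of uptake is a possible, untested reason. Such animals need collecting within hours.

Question 2. Which detail decides whether the technician needs new samples?

Answer. The deciding detail is the target of the hairpin. Loss of microsomal triglyceride transfer protein impairs production of the lipoproteins that collect lipid from the gut, and the resulting retention persists. Nothing in his cross targets dynamin. His 72-hour samples are suitable, and cutting induction to a few hours might leave too little time for the protein to be depleted.

Question 3. What should he calculate and report?

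Answer. He should divide triglyceride by polar lipid for each pool, then divide the knockdown mean by the control mean. He can report that ratio, with its uncertainty and the induction time, as retention caused by impaired export.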